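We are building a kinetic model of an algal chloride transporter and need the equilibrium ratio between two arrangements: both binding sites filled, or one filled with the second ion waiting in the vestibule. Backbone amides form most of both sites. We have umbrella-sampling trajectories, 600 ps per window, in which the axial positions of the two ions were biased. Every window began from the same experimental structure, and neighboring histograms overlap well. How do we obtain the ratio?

Consider what a window samples. A residue's rotamer can affect its ion-coordinating backbone even if the side chain never touches an ion. The density at ion positions z is therefore a sum over rotamers s:

P(z) = Σₛ P(z,s).

When flips are rare, each window weights these terms by its starting structure and by chance. Positional overlap cannot expose this error, which can erase a stable state. At room temperature, just 1.4 kcal/mol changes your ratio tenfold.

The remedy is to measure the terms separately. Plot the torsions of all site-lining residues by window, including backbone-only contributors, and identify any that flip rarely or follow occupancy. If all flip many times per window, the existing data suffice. Otherwise, repeat the ion map for each rotamer, with an identical dihedral restraint throughout, just stiff enough to prevent flips. Separate WHAM analyses, with the restraint's within-basin bias removed, give

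Wₛ(z) = −kT ln P(z,s) + Cₛ.

The constants are unrelated, but each cancels against a reference position z₀:

P(z,s) = P(z₀,s) exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

Write P(z₀,s) = P(z₀)pₛ, sum over rotamers, and set W(z₀) = 0:

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

To find the populations, umbrella-sample the torsion with zero, one and two ions bound, including a run with the ions held at z₀. Start from each rotamer and extend sampling until the profiles agree. Integrating the normalized Boltzmann weight over each basin at z₀ gives pₛ. Because both calculations describe one joint distribution, an occupancy stabilized by a rotamer must also favor that rotamer.

Finally, integrate exp(−W/kT) over each arrangement's region and divide to obtain your ratio. The combination is standard statistical mechanics, but its practical accuracy here is untested. You can check it by biasing the torsion as a third coordinate.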